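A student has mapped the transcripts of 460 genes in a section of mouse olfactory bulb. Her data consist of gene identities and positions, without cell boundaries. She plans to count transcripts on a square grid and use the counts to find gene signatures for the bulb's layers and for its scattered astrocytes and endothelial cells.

**Why might cell-sized squares fail?**

They hold sparse cell fragments, so independent component analysis can return single genes instead of cell-type signatures.

**Would 40 µm squares lose the scattered types?**

They usually would not, because the analysis unmixes overlapping sources when there are enough transcripts for their markers to vary together.

**How should she choose the width?**

She should analyze widths from 10 to 90 µm and count each component's genes with loadings at least three standard deviations from its mean. She should stay safely above the width where single-gene components multiply, while still resolving the layers.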